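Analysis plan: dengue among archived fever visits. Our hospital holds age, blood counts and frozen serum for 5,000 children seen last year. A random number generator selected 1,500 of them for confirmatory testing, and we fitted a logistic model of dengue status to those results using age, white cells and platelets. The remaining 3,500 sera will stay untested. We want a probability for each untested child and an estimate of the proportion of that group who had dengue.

We will apply the model unchanged and average its predictions. Estimating prevalence from scores becomes unreliable when a model moves to another site or season, where disease frequency and the blood counts of cases and non-cases may differ. Fresh confirmed diagnoses are then needed. Here, the tested children were drawn at random from the same archive, so the groups differ only by chance and no adjustment is required. We will cross-validate calibration and obtain a 95% interval by bootstrapping, refitting the model in each resample.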